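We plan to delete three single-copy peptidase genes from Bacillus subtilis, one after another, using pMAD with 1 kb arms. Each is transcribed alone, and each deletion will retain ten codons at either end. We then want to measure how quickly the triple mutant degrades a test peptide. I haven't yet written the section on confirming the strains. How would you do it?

Polarity is what most people would ask about, but none of these genes shares a transcript with a downstream neighbor.

The harder matter is that you will edit particular sites and then draw conclusions from the genes' total absence. Confirmation naturally gravitates to the place that was edited, yet success there says nothing about what the remaining DNA contains.

For you, junctions and vector markers could all look right while one peptidase gene survived elsewhere. If it were expressed, you would attribute the remaining degradation to some fourth enzyme and underestimate these three.

This possibility is real with pMAD in B. subtilis: some clones acquire a displaced copy of a formerly single-copy target, though how is unknown. A correct junction and a lost vector are therefore insufficient.

At each round, purify several independent candidates and run three PCRs. Use primers outside the arms for the native locus, a backbone pair for plasmid loss, and a pair wholly inside the deleted sequence for absence throughout the genome. That last pair must avoid the retained codons and regions shared with paralogs. Require a band from the parent, none from the candidate or the no-template control, and successful amplification of an unrelated locus from the candidate. Discard clones that stay positive after restreaking and fresh extraction, and reconfirm all three deletions in the final strain.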